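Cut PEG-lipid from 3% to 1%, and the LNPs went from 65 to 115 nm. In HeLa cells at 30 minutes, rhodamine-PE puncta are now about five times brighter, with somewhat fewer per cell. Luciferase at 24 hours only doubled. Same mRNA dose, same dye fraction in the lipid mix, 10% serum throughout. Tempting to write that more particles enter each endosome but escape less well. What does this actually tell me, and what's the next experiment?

Your result fits about the same number of particles per endosome, each carrying more dye. Rhodamine-PE premixed with the lipids tends to follow particle volume, probably because it is anionic and gets drawn inside with the cationic lipid during acidic mixing. On that basis, going from 65 to 115 nm makes each particle about 5.5 times brighter. At the same mRNA dose, you also added about a fifth as many particles, which could explain the fewer puncta.

Expression per internalised mRNA may be lower, but you can't infer escape by comparing 30 minutes with 24 hours. Less PEG could simply speed early uptake, with the 3% particles catching up later, or luciferase could be nearing saturation.

Next, image both preparations sparsely on glass with matched settings to check that brightness ratio, and divide punctum intensity by mean single-particle intensity to estimate particles per endosome. Then use Cy5-mRNA versions to measure total uptake by flow at 0.5, 2, 6 and 24 hours, with luciferase at 6 and 24 hours. Try 10, 30 and 100 ng per well in a 96-well plate, matching encapsulated doses by RiboGreen.

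If expression tracks uptake in the linear dose range, you needn't invoke escape. If it falls short, compare endosomal damage with a galectin-9 reporter as a proxy for escape.

For now, you can write: "Reducing PEG-lipid produced larger particles, brighter puncta consistent with their greater volume, and twofold higher expression."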